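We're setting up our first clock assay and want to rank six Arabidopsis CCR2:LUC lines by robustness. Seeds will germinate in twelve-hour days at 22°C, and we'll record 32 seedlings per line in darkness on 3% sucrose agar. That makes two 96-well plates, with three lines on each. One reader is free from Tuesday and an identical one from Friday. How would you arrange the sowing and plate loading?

With two start dates, your groups could reach the same assay by different routes. That matters because physiology lags behind circumstances, and a test partly reports the conditions that came before it. Microbiologists meet this when a cell-shape mutant seems nearly fit in the mouse gut if taken from an overnight culture, but badly impaired if taken during growth, possibly because its starting state decides how it withstands bile.

For you, the relevant history is time in the wells. Fill both plates on Tuesday and the second gets three additional light/dark cycles, probably pushing its lines down your ranking. Such cycles progressively damp rhythms in later darkness and delay phase by approximately an hour each. After three, around a quarter of seedlings may yield no fit. The cause hasn't been identified.

Sow two batches three days apart and complete entrainment on the growth plates. Transfer each at six days old, late in the light period, and begin recording that dusk. Fit an identical window of at least three cycles. Finally, report each line's failed fits and assign them a relative amplitude error of 1 before ranking, since averaging only the fitted seedlings flatters the weakest lines.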